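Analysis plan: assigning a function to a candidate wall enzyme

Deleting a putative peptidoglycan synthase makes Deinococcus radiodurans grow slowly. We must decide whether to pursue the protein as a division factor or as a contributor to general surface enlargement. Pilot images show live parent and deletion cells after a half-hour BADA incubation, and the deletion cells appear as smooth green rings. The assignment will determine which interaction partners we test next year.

A quick reading would call the empty rings a failure of septal synthesis and send us after division proteins. Yet normal, growing D. radiodurans septa also remain essentially unlabeled after this pulse.

Both strains will therefore receive about 30 µM BADA for 30 minutes at 30 °C, with 15 µM Nile Red during the second half to expose septa. We will image after washing and after each strain's own doubling time. Because the pattern has limited support, each strain must first show green exteriors, red-only septa and growth unaffected by staining.

We will sample 40–50 just-separated, symmetric pairs without ingrowth per strain and time, across independent cultures. One cell's initial green and red-only lengths will be compared, by Mann–Whitney tests, with those around a daughter pair, disregarding its new septum. Lengths will come from fitted ellipses, as ∫√(a²sin²t + b²cos²t) dt with semi-axes a and b and parametric angle t.

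Assuming immobile label, less red-only expansion than in the parent will favor a septal role. Less green expansion will favor a peripheral one.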